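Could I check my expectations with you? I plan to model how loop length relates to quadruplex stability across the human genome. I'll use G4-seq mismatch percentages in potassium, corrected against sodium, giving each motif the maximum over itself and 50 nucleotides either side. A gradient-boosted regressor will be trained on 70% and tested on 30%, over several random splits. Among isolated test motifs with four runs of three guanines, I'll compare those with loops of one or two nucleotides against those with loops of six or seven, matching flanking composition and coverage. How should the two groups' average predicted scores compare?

Your model will learn the G4-seq signal, so the comparison depends on whether that signal preserves the underlying stability ranking. With three-guanine runs, loops of one or two nucleotides generally give very stable parallel folds in potassium. Loops of six or seven cost more entropy to close and should stall the polymerase less.

The main concern is that sodium is not a structure-free reference. The most stable short-loop motifs may partly fold in it, so the correction could remove real signal from one group more than the other. To reverse the ranking, though, short-loop motifs would have to stall nearly as well in sodium as in potassium across much of the group, while long-loop motifs kept a large differential. That is unlikely. Compact parallel quadruplexes strongly prefer potassium, often by tens of degrees in melting temperature, and the warm sequencing conditions disfavour their sodium forms. Many long-loop motifs, meanwhile, are marginal even in potassium and have little differential to show. I would expect some compression among the most stable sequences, with the group order intact.

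The windowed maximum could also borrow signal from a neighbour, or favour longer motifs by giving them more positions to sample. Using isolated motifs with matched flanks and coverage largely deals with borrowing. The windows are roughly 115 to 135 nucleotides in both groups, and adjacent scores are strongly correlated, so the length advantage should be small.

I would expect the motifs with one- or two-nucleotide loops to have the higher average predicted score, consistently across splits, provided your features capture loop length. The distributions will overlap because loop sequence also matters, and the regressor will probably shrink the gap somewhat. Read that gap as a difference in potassium-dependent stalling that tracks stability, without converting it proportionally into melting temperature or free energy.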